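A hasty reader of metabolomics output might conclude that a compound with one listed ion produced no others. Often its weaker adducts and fragments were present, but an intensity filter removed them before annotation. The main peaks survive, so little warns the reader of the loss.

A catalog of sequence carried along by mobile DNA can mislead similarly. If the pipeline imposes a minimum length, all the reported segments will be long, although very short ones exist. In each case, the apparent pattern was produced by the rule for admission.

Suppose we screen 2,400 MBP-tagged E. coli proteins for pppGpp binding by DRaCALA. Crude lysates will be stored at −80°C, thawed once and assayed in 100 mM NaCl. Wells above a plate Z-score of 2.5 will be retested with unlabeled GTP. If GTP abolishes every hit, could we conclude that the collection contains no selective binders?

The claim covers the whole collection, while the deciding test reaches only what passed a cutoff. Such cutoffs preferentially remove weak positives and make the remainder look uniform. Selective binders here correspond to the deleted ions and short segments. They can score too low, probably because host GTP-binding proteins add background and overexpressed ones broaden the plate's distribution. We could conclude only that our hits probably bind GTP too.

Unlike the software cases, this one calls for new measurements, because GTP can reveal binders as well as classify them. How many it typically adds is unknown.

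1. Reserve lysate for two complete passes, without competitor and with 100 µM GTP.
2. Mix 10 µL lysate with 10 µL of roughly 0.2 nM labeled pppGpp, wait ten minutes, and spot about 2 µL.
3. Calculate Z for each plate and condition, excluding added controls.
4. Advance wells above 2.5 in either pass, inspect their raw fractions bound, and confirm with purified protein.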